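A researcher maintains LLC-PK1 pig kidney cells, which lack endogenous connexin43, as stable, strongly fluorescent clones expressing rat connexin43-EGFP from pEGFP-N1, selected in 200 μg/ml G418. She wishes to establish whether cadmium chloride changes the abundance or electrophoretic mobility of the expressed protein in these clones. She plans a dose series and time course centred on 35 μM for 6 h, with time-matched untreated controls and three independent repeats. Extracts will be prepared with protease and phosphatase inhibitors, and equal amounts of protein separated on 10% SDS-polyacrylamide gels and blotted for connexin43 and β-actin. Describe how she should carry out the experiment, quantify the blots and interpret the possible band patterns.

EGFP adds 27 kDa, so the fusion should run near 70 kDa. The tag could affect turnover, but the fusion is the protein she is asking about, and controls share it, so the comparison stands.

She should treat equally confluent cultures with, for example, 0–70 μM cadmium for 1–12 h, including parental lysate to confirm antibody specificity. Using unsaturated exposures, she should normalise the summed fusion bands to actin, calculate each band's share, and compare with time-matched controls across repeats.

Altered total signal indicates changed abundance. Slower bands suggest phosphorylation, confirmed if phosphatase collapses them. A shift towards the fastest full-length band suggests dephosphorylation, while much smaller fragments suggest cleavage.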